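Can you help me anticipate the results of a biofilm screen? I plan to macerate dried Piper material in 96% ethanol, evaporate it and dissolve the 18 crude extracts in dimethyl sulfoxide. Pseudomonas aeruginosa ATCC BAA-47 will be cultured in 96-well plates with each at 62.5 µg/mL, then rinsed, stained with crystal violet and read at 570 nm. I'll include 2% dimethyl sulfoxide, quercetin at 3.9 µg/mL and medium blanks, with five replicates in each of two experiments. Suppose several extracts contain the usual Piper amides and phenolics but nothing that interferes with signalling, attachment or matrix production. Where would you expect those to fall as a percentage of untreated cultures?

I start from what crystal violet measures, which is the cells and matrix left on the plastic after rinsing. An extract with no specific antibiofilm activity could still lower that signal by suppressing growth, so I need to judge whether that is plausible at this dose.

This strain is PAO1, whose restrictive outer membrane and efflux pumps make it very tolerant of plant metabolites. At 62.5 µg/mL of crude extract, even a constituent making up a tenth of the mass is present at only about 6 µg/mL. Ordinary Piper amides and phenolics generally need roughly hundreds of µg/mL or more to inhibit this organism. I would therefore expect little growth inhibition, and reading turbidity before rinsing would reveal an exceptional extract.

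Could the extracts add signal instead? Precipitated resin or phenolics might stick to the plastic and retain dye, but a 200 µL well contains only 12.5 µg of extract, much of which will leave with the medium and rinses. That should be small beside a well-developed PAO1 biofilm, although any visibly precipitating extract deserves a cell-free well.

I also consider the solvent. The ethanol has been evaporated, but 2% dimethyl sulfoxide can shift Pseudomonas biofilm formation somewhat. Provided the extract wells contain the same amount, your solvent control will measure that shared shift, so it need not be mistaken for extract activity.

I would expect those extracts to fall near 100% of untreated cultures, roughly 80–120% given the usual spread of this assay, and to be indistinguishable from the solvent control. If the solvent itself moves the signal, they should move with it. Quercetin may give a reduction, though not necessarily a large one at 3.9 µg/mL, but the usual amides and phenolics alone should not make these extracts look like strong hits.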